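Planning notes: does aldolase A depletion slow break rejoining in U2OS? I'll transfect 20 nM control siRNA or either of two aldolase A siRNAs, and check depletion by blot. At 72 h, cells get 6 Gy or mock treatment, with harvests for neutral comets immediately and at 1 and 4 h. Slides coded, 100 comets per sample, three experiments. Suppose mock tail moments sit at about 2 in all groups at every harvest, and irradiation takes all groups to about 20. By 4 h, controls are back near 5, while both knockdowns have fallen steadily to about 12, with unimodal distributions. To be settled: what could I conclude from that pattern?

A depleted cell spends three days with dwindling aldolase before it is irradiated, so it could arrive already dying, with apoptotic fragments that pass for unrepaired breaks. That would raise the mock tails, yet these stay at 2 at every harvest. Irradiation might instead push a stressed cell into apoptosis, but explaining a mean of 12 rather than 5 would take roughly 15% of cells with tail moments around 50. Those would form a separate, growing population. Unimodal distributions that move steadily downwards argue strongly against this.

The cell may also be cycling more slowly, and replicating DNA migrates differently in a neutral comet. However, matching baselines and matching initial tails leave little room for a migration artefact of seven units. Most rejoining in these first hours is end joining, which operates throughout interphase, so a shift towards G1 is also unlikely to explain the gap.

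Once irradiated, the cell starts rejoining within minutes and continues during transport and harvest unless chilled. Faster handling of one group could distort the first point, but all groups start at 20, and a few minutes cannot account for the difference at 4 h. Irradiating the immediate samples on ice and harvesting everything cold keeps this small.

The pattern therefore supports the conclusion that aldolase A depletion slows double-strand break rejoining in U2OS cells. After subtracting baseline, controls retain 3 of 18 units at 4 h, or about 17%, whereas knockdowns retain 10 of 18, or about 56%, from similar initial damage. Agreement between two siRNAs makes an off-target cause unlikely. The result does not show whether rejoining eventually finishes, which pathway is affected, or whether aldolase acts directly or through energy supply. A later harvest and rescue with wild-type versus catalytically inactive aldolase would begin to address the extent and mechanism.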